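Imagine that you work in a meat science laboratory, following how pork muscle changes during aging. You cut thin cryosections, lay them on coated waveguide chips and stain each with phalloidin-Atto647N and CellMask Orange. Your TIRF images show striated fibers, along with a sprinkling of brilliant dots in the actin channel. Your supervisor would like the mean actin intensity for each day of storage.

Before averaging, exclude those scattered dots and report them as probable co-staining artifacts. You may suspect sticky Atto647N, but Atto565 does this too. The deposits arise when phalloidin is paired with CellMask. Your striations remain interpretable, but for numbers, stain adjacent sections on separate chips and measure the one given only phalloidin. On the other, illuminate through the waveguide first, until the glow from chip-bound membrane dye settles. Support for all this is limited, so compare phalloidin with and without CellMask at identical settings. If both show dots, look elsewhere.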